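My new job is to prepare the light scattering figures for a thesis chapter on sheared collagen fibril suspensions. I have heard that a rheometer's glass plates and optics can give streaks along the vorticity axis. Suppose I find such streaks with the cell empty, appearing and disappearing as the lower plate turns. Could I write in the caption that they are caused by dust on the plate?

No, that would say more than I'd know. Streaks with no collagen loaded come from the fixture or optical path, and I can state that outright. Dust might produce them, but so might scratched or stress-birefringent glass, and all of those travel around with the plate.

What the figures need is a record of the empty cell over an entire revolution, with the same beam position, polarizers, exposure and gain as the collagen images. One frame could fall between appearances and let me pass off instrument light as aligned fibrils.

I'd then try cleaning the optics or finding a clear position, repeat the revolution, and rerun one suspension for comparison. Streaks that vanished on cleaning would point toward contamination. Any that stayed could be masked, using widths from the empty images and the same mask and scattering-vector band in every panel.

For masked panels, I'll list the angles and write: "These sectors contained streaks from the fixture or optical path, seen on rotating the empty cell, and were excluded along with any sample scattering within them."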